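A cell biologist might expect the chemical cocktail that helps turn fibroblasts into dopamine neurons to help glial progenitors too. In fact, glia yield far more dopamine-type cells in a different medium without it, possibly because they start developmentally closer to neurons.

Similarly, the repair enzyme APE1 readily cuts DNA at missing bases in its standard buffer, but barely touches such sites when a peptide is attached. They are cut slowly at low magnesium and slightly acidic pH, for reasons unknown.

In both cases, conditions developed for one subject misrepresent another.

Worked case

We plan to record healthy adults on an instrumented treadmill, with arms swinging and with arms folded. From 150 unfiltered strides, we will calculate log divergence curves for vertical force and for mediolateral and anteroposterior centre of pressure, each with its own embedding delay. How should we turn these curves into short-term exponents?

Three different signals need a fitting interval, and borrowing one for all would serve them unevenly, as a borrowed medium or buffer does. A long interval would understate the early slope of a curve that flattens quickly. A short one would omit much of a slower rise. Either could pass for a physiological difference.

The durations have to be observed, because period is a poor guide. Vertical force rises rapidly for about 0.5–0.75 stride and mediolateral centre of pressure for 1.5–2 strides. Anteroposterior takes longest, perhaps because it includes drift along the belt. Plot each curve until level, and let R be its maximum minus its starting value. Fit between the first crossings of 0.1R and 0.9R above the start, unless a long, slow climb supplies most of R.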